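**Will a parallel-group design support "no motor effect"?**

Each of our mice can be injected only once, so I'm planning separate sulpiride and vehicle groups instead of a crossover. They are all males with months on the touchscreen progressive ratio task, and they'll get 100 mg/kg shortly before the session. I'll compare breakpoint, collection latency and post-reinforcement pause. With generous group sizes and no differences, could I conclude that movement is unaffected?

No. Larger groups will sharpen those three estimates, but none of them measures general activity. Given intraperitoneally 20 minutes before testing, your dose reduces beam-break rates by roughly 30% in such mice while all three show no clear change. Other regimens can lower breakpoint and activity together, so you need to measure both at your own delay.

Log a front beam 6 cm from the screen and a rear beam 3 cm from the magazine throughout the task, and convert the counts to breaks per minute. Your mice won't have their own vehicle sessions, so calculate 100 × (drug group mean − vehicle group mean) / vehicle group mean. Do this separately for each beam and each task measure, and get confidence intervals by resampling mice within groups. Slowing makes the rate changes negative and the latency changes positive.

Reserve "movement unaffected" for activity and latency intervals that exclude meaningful slowing. If only the beam rates fall, write that sulpiride reduced activity with no detected change in task performance at that dose and delay.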